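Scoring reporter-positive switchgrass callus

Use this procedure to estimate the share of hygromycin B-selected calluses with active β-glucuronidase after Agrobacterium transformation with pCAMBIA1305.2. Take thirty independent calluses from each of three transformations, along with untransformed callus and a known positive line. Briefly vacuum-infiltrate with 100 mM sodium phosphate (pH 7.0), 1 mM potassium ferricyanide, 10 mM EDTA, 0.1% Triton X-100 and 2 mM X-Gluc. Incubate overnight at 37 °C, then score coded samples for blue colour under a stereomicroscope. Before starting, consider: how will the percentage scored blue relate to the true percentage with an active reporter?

Histochemical GUS staining was established largely on tissues such as tobacco, and it relies on the material having little native activity at neutral pH, admitting the substrate and being pale enough to show the blue product. Switchgrass callus meets those needs well. It has little chlorophyll and lacks the waxy cuticle and heavy lignification that make mature grass leaves and stems difficult. Vacuum infiltration, Triton and an overnight incubation should give adequate access, and only a large, compact lump would need cutting open.

The main worry is blue colour arising without the reporter during that long incubation. Plants do have native glucuronidases, but these work best at about pH 4 to 5, and your 100 mM phosphate holds the reaction at pH 7.0. X-Gluc is also stable enough overnight under these conditions. Background would have to produce distinct blue in otherwise negative calluses to shift your percentage. That is unlikely, and your untransformed callus would reveal it.

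Surviving Agrobacterium is another possible source, and one that untransformed callus would miss. However, the GUSPlus gene in pCAMBIA1305.2 contains an intron that bacteria cannot splice, so they should not make active reporter. This version of the enzyme is secreted, so keep the calluses in separate wells to avoid transfer of enzyme or colour between them.

I would expect the percentage scored blue to track the true percentage with an active reporter closely, with untransformed callus remaining unstained and the positive line turning blue. Count any clear blue sector as positive, since expression may be patchy, and accept that an occasional very weak expresser could be missed. The figure may well be below 100%, because hygromycin survivors can include escapes and lines with a silenced or truncated reporter, but those are true negatives for what you are measuring. The procedure can be used as written.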